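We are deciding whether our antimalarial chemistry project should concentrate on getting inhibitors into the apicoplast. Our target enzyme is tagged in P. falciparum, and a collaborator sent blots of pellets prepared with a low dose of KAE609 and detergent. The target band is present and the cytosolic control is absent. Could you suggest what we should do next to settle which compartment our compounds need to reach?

Most teams would trust the control and pursue apicoplast delivery. However, cytosolic enzymes can outlast aldolase at 100 nM KAE609 yet clear at 1 µM, which can spare apicoplast and mitochondrial signals.

Repeat with 0, 100 nM and 1 µM for 2 h, using synchronized 30–34 h trophozoites in normal-sodium medium. Add 0.05% saponin validated for drug-dependent aldolase release. If aldolase lingers, check stage and lot first. Decide from target/EXP2 at 1 µM relative to vehicle. Dose evidence is narrow, so confirm a plateau and image the compartment before committing.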